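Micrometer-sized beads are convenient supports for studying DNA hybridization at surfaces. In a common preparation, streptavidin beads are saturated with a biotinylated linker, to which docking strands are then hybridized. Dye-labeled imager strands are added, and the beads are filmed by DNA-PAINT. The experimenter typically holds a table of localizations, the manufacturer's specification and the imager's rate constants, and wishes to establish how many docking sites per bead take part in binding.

The localizations arise as imagers briefly occupy reachable strands, each visit lasting one or more frames. Unreachable strands contribute nothing, although bulk assays count them. Specifications mislead too: a 1 μm bead rated for 3 × 10⁵ oligos may display only 10² to 10³ sites. This shortfall is documented for one product and does not affect every coating, so each preparation needs measuring.

Record whole beads with HILO illumination and astigmatic detection. Set concentration c and duration t so that n = k_on × c × t is near one and spots do not overlap. Segment beads with DBSCAN, excluding misshapen clouds and reporting the fraction indistinguishable from background. Combine consecutive-frame localizations lying within the mean lateral uncertainty to obtain the event count E. Whole-bead qPAINT dark times are unsuitable when events coincide.

Next, simulate E as a function of site number N from the binding and dissociation rates, and invert this relation for every bead. The approximation N ≈ E/n provides a check.

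Valid counts are stable against movie length and concentration, and noncomplementary controls yield far fewer events. Results obtained with an origami on-rate are termed origami-equivalent accessible sites. The procedure is demonstrated up to about 2,000 sites per μm².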